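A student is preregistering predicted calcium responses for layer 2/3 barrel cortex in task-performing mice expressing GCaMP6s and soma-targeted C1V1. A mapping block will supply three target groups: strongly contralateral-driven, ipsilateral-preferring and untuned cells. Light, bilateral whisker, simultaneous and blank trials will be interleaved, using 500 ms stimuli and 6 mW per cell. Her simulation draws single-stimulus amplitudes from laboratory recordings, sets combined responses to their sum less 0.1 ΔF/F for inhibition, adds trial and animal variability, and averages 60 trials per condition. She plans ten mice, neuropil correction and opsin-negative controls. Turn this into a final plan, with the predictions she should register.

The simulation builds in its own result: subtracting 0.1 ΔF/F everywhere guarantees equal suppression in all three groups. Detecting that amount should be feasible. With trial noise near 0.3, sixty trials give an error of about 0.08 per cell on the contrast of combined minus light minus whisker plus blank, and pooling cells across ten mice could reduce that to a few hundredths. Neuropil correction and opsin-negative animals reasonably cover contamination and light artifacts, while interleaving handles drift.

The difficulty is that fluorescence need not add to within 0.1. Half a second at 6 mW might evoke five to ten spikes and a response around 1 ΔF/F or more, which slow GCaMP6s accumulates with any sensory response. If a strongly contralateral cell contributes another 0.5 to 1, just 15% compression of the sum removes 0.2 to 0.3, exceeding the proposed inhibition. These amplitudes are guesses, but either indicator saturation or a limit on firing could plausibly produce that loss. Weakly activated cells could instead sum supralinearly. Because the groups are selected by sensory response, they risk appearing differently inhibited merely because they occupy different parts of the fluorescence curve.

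Guessed amplitudes cannot fix the predictions, however, so what else differs between the groups? All sit in a network inhibited by whisker input, but only one receives strong sensory excitation too. That is another reason to doubt a uniform discount, without showing how it weighs against compression. The outcome is an empirical feature of this system and could not have been calculated. Responses in strongly contralateral-driven targets usually add almost linearly, whereas ipsilateral-preferring and untuned targets lose about 0.1 ΔF/F, which can put them below their response to light alone.

The final plan should retain the design and register no discount for driven cells and roughly 0.1 for both other groups. Since that size rests on limited evidence, she should also calculate power for a smaller difference. A brief pilot with all four trial types would check the expectation. The sum minus the combined response should decline toward zero as sensory responsiveness rises, whereas troublesome saturation would make it grow.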